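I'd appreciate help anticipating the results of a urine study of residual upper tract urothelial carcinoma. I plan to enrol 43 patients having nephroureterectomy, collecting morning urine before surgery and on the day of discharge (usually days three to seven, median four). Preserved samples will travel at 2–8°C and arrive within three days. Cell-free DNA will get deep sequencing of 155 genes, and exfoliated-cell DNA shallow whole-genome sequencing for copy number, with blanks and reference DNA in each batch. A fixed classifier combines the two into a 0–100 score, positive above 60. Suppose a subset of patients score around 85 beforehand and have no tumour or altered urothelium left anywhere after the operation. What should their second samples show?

Let's draw where the signal comes from. Before surgery, the tumour sheds cells and DNA into urine, giving us a score around 85. We then remove the kidney, ureter and bladder cuff, and in this subset no altered urothelium remains. Any tumour DNA in the second sample would therefore have to be left over from before.

Could those leftovers last long enough to make a day-three sample positive and a day-seven sample negative? Surgery may release a burst of material, so we should follow it. Tumour DNA in plasma has a half-life of roughly minutes to a couple of hours. In the bladder, it faces nucleases and a litre or more of urine daily, usually draining through a catheter. Even if we pessimistically kept half of it every six hours, only about one part in four thousand would remain by day three. To hold the score above 60, we would need a sheltered reservoir, such as a retained clot containing tumour cells. That could happen in an occasional patient, but it is unlikely to drive the group's results.

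We should also ask what healing adds. Blood and inflammatory cells contribute mostly normal DNA, which dilutes mutations and flattens the copy-number profile. Clonal haematopoiesis could supply a stray variant, but it would rarely recreate a urothelial cancer's combined pattern. Dilution matters more for missing real residual disease, which these patients do not have.

So we expect their second samples to be negative, falling from about 85 to well below 60, with the original mutations undetectable or at background and essentially flat copy number. The exact score depends on the classifier's baseline and need not be zero. We should see this across days three to seven, with little dependence on discharge day.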